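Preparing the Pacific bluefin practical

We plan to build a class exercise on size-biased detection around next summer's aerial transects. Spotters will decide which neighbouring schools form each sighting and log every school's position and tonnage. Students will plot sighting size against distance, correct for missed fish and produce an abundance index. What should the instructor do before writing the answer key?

Regrouping schools changes neither their number nor their tonnage.

1. Plot both totals in equal distance bands, bootstrapping transects for intervals. In juvenile southern bluefin they stay roughly flat even as sightings become fewer and larger, and Pacific bluefin may be similar.
2. Judge detection from those totals, since a correction based on sightings could add fish already counted.
3. If the totals fall, keep the detection exercise. If only sightings fall, build the key around a relative index, dividing tonnage within the convincingly flat range by that strip's area.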